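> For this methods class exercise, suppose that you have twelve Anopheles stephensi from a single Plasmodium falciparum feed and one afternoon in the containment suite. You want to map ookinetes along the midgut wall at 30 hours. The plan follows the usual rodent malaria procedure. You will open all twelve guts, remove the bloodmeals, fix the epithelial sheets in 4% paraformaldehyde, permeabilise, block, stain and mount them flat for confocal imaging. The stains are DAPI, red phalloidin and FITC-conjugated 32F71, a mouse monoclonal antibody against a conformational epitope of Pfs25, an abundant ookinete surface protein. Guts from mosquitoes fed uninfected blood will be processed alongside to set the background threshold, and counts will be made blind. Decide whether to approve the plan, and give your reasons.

I will end up writing down the number and positions of green objects on each sheet. For an ookinete to become one of them, it has to reach the wall, stay there during dissection, remain accessible to antibody and still display the shape that 32F71 recognises.

Thirty hours is reasonable, since I know falciparum ookinetes cross the epithelium at around this time. Removing the meal will lose luminal parasites, but I am mapping the wall. Permeabilisation should give access to those inside cells, and the uninfected guts deal with autofluorescence.

That leaves the epitope. Pfs25 is a compact protein held in shape by disulphide bonds. Formaldehyde does not reduce those, so binding might survive, but it modifies lysines and cross-links neighbouring residues, which can abolish a single conformational epitope. Abundance would not help if every copy were altered. The rodent procedure uses different antibodies against different proteins, so its success tells me little here. I do not know that fixation destroys this epitope, but I consider it a substantial risk.

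Would I notice? Blank infected guts would look just like the negative controls, and falciparum infections are often light enough for zero to be believable. DAPI and phalloidin would still look excellent. I would have fixed all twelve and could not tell failed staining from failed invasion.

The discarded bloodmeals offer a way out, because an infected meal should still contain some Pfs25-positive parasites. The antibody is directly labelled, so a comparison should take only an hour or so.

I would not approve fixing everything first. I would open two mosquitoes and stain their pooled meals both unfixed and after the planned fixation and permeabilisation, keeping the other ten alive. If the fixed parasites are bright, the original procedure goes ahead. If they are not, or the test is inconclusive, I would stain the remaining sheets and their controls unfixed, wash, and only then fix and counterstain. That map would cover antibody-accessible ookinetes and could miss those within intact cells.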